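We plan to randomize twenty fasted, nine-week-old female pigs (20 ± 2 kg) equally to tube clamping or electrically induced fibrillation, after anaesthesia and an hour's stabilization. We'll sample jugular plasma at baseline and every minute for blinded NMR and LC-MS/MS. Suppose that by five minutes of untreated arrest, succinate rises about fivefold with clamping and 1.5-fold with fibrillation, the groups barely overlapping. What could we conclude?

I first ask what these instruments see. NMR reads succinate as a singlet near 2.4 ppm, where pyruvate and glutamine signals lie close by, while LC-MS/MS could include its isomer methylmalonate. Those interferences are different, so if both methods agree, I can't plausibly get a fivefold rise without succinate itself. It is also the expected product when mitochondria run out of oxygen.

Could the groups have differed beforehand? With ten animals each, some imbalance is possible, but these pigs are matched, fasted, stabilized and randomized, and each supplies its own baseline. An imbalance would have to create a more than threefold difference in response, timed to the arrest, with almost no overlap. I find that very unlikely, and the baseline samples would expose any large starting difference.

What matters more to me is how succinate reaches jugular blood. Fibrillation stops circulation at once, so much of what tissues make stays there. After clamping, the heart keeps pumping for several minutes as oxygen falls, giving both a head start in production and a route into plasma. That could account for much of the gap, but it is part of how the two arrests differ, so it limits the interpretation without undoing the result.

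I would conclude that asphyxial arrest causes a much larger early rise in jugular plasma succinate than fibrillation in this model, making it a candidate marker of arrest cause. The minute-by-minute samples should show how much arises before the pulse is lost. I would not infer greater tissue accumulation, worse injury or persistence after resuscitation without measuring those.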